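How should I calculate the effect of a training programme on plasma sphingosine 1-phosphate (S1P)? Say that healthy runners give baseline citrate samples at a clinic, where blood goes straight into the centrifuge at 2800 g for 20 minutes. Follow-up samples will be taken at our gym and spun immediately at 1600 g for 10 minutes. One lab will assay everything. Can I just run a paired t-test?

That test would confound training with centrifugation. The clinic's long, hard spin reads slightly higher than a moderate spin that clears most platelets, while leftover platelets could push your gym values up. Ideally, use one prompt, moderate spin at both visits.

Otherwise, since the direction varies among labs, split several runners' blood between the protocols and measure platelets and S1P. If many platelets remain, re-spin separated plasma before freezing (15,000 g, 10 minutes) and compare again. Multiply the baseline mean by exp(mean(ln(gym/clinic))) from those pairs before estimating the change.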